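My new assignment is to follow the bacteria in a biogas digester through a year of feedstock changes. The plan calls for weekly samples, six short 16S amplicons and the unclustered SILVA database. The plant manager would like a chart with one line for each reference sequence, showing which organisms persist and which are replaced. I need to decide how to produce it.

One line per reference assumes my reads can separate the references. Any that are identical over the bases I read will look like one organism, so a steady line could hide a replacement.

Combining regions greatly shrinks those groups. Even so, six regions covering about 80% of the gene single out only about 40% of entries in unclustered May 2013 Greengenes, probably because so many entries differ only elsewhere. I cannot carry that rate over to SILVA or assume uniqueness there. My own count comes first, and it costs only computer time.

I will expand entries with up to three ambiguous bases, discard those with more, and keep the distinct sequences. Next comes in silico PCR with our primers, allowing at most two mismatches each. From every product I will extract only the bases our reads cover, since an unread middle distinguishes nothing.

Then I will group entries identical across all regions and count those left alone. Doing this with one region, then two, and so on up to six will show what each contributes. Every region costs a PCR each week and takes reads from the others, so I will drop any that adds no useful separation.

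For the samples, I will assign reads to regions by primer, match them to references, and fit abundances across all regions together. For each group I will calculate exp(−Σ p ln p), where p is each candidate's share of that group. This is its effective number of candidates: one for a resolved sequence, and twenty for twenty equally plausible ones.

I will send the manager the unique fraction before we order primers. The chart will have one line per group, labelled with its ambiguity, and I will describe a steady line as persistence of that group.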